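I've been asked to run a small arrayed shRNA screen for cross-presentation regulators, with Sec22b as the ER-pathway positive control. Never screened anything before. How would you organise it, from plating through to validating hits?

I'd screen about 20 to 40 genes with three or four hairpins each in 96-well plates, using OVA presentation to B3Z cells as the readout. MutuDCs are convenient for consistency, while BMDCs are better if primary cell biology is essential.

Start with a controls-only pilot. Establish a puromycin kill curve, a virus dose giving similar survival across wells, and an antigen dose giving about half-maximal signal. Aim for a Z-prime near 0.5, although above zero can be workable with replicates. Include B2m or Tap1 as another positive control, because Sec22b hairpins can have off-target effects and knockouts don't always share their phenotype.

Buy ready-cloned pLKO hairpins and package them in matching plates under your local lentiviral approval. Seed about 10,000 DCs per well, transduce the next day, begin selection 48 hours later, and assay around day six or seven after transduction. Fill edge wells with PBS and scatter at least six non-targeting wells, four of each positive control, and no-antigen wells across every plate. Run three independent transductions with different layouts.

Split each well into three assay plates, aiming for 20,000 to 50,000 cells per well, for OVA beads, subsaturating SIINFEKL peptide and viability. After four to six hours with antigen, wash, add 100,000 B3Z cells overnight and develop with CPRG. Wash out the puromycin beforehand, since it kills the T cells too, and use one antigen batch throughout.

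Normalise to each plate's non-targeting wells, because a handpicked library may contain many real hits. Set your criteria beforehand, for example two hairpins shifting presentation by more than three control standard deviations in at least two runs, with viability and peptide responses above 70% of control.

Retest the best five or so with fresh virus, confirm knockdown, and check bead uptake, surface H-2Kb and presentation of cytosolic OVA. Then validate the survivors by CRISPR or hairpin-resistant rescue in primary DCs with OT-I cells, across an antigen titration. In BMDCs, Sec22b shRNA may also deplete the IRAP storage endosomes that support cross-presentation, so stain IRAP and syntaxin 6 and measure phagosomal calnexin before assigning Sec22b-like hits to the ER pathway.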